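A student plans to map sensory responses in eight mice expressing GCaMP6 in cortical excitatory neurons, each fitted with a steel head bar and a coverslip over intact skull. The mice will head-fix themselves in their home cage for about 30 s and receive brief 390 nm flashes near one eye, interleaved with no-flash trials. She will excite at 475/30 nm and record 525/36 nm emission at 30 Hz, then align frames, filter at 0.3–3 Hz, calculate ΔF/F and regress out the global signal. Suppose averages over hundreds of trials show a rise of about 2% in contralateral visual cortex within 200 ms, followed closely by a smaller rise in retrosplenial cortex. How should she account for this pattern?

The no-flash trials cancel whatever both trial types share, such as bleaching and settling after head fixation. They cannot cancel anything the flash itself triggers, and global regression will not remove local artefacts, so those need sizing up.

Blood flow and flavoprotein fluorescence both follow local activity. However, increased blood volume mainly darkens green fluorescence and develops over roughly half a second to seconds. Flavoprotein signals have the right sign, but are slower and usually small against GCaMP fluorescence. Neither plausibly supplies a 2% rise within 200 ms, although haemodynamics could shape a later undershoot.

Flash trials also contain extra light, and 390 nm can excite fluorescence that passes the emission filter. That artefact would coincide with the flash, without favouring contralateral visual cortex and then retrosplenial cortex. She can confirm the timing in unfiltered frames, since filtering can smear a brief spike.

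Finally, flashes could provoke a blink or startle. With a head bar and frame alignment, residual motion should appear mostly at vessels and edges, while movement-related activity would be widespread and include sensorimotor areas. Neither fits this pattern well.

She should read it as a visually evoked calcium response in excitatory populations of contralateral visual cortex, followed by weaker recruitment of retrosplenial cortex. That fits their known connections, although the sequence alone does not prove direct transmission. The amplitudes should be reported as values after filtering and global regression, which can alter their size.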